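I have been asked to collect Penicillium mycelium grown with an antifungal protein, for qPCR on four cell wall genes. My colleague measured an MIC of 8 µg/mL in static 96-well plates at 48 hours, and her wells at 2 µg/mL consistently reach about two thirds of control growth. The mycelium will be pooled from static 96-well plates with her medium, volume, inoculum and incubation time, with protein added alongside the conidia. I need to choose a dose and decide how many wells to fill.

I should use 2 µg/mL, straight from her dilution series, and fill extra wells to cover the reduced growth.

I would distrust that number if I were moving to strongly shaken flasks. There, an antifungal protein added at inoculation can prevent growth at around a sixtieth of its plate MIC, and I would have to titrate in the flasks to well below MIC/100. But my material comes from the same static plates, under the same conditions, at the same age. Her series already is a titration in my final vessel, so a search at far lower doses would only cost time.

What remains is arithmetic. I will pool and weigh the mycelium from a few treated wells to get the yield per well. Wells per replicate will be the mass my extraction needs divided by that yield, rounded up. I will grow three independent replicates, each with untreated wells, and confirm before extracting that treated growth is still about two thirds of the control.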